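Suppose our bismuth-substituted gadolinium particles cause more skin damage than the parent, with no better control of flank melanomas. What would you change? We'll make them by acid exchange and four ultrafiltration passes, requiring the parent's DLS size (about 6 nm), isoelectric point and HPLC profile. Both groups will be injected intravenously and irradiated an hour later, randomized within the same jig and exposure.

Best answer: People will suggest irradiator drift, but a shared exposure rules that out as the difference.

Look instead at using one clock for two preparations on the borderline of renal clearance. A size change too slight for routine instruments can decide whether such material leaves promptly or circulates for hours. Your extra steps probably remove the smallest particles, so at one hour the derivative may be boosting dose in skin that the parent is already leaving. You could end up discarding it needlessly.

I'd revisit the hour, since matching DLS, charge and retention can't vouch for it. Use Taylor dispersion on both preparations to look for a 1–2 nm gap. Then, gap or no gap, measure their metals in blood, melanoma, skin, kidney, liver and spleen at 1, 4 and 24 hours and 7 days after a treatment dose, in at least three mice each. The derivative might need about a day, but don't adopt that figure unmeasured. Irradiate when your own curves show low blood and skin with tumor still high.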